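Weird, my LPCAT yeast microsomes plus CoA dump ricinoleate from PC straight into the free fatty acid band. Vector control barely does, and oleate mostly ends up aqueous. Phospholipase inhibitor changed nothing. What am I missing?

You're probably missing an acyl-CoA intermediate. LPCAT running backwards transfers ricinoleate from PC to CoA, and a thioesterase in the yeast microsomes then hydrolyses it. Oleoyl-CoA is hydrolysed more slowly and is protected by any BSA present, so it stays aqueous. The vector control makes little acyl-CoA to hydrolyse, and a phospholipase inhibitor needn't affect either step.

The intermediate barely accumulates, so I'd test it indirectly:

1. Scavenge CoA with DTNB, in excess over free thiols. Release should fall to traces if it goes through acyl-CoA. Just leaving out CoA may only partly reduce it, because thioesterases regenerate CoA from any acyl-CoA present. If release continues unchanged with DTNB, consider direct PC hydrolysis associated with LPCAT, and test a mutant lacking the catalytic histidine.
2. Give labelled ricinoleoyl-CoA and oleoyl-CoA to vector microsomes at your working BSA concentration for 0, 2, 5 and 15 minutes. Faster hydrolysis of ricinoleoyl-CoA would largely settle it. If only LPCAT microsomes hydrolyse it, LPCAT itself may be responsible.
3. Include boiled microsomes and a buffer-only tube. Free acid in these points to the stock or work-up. Thioesters are alkali-labile, so incubate near pH 7 and stop with acid.

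Run authentic ricinoleic acid alongside, too. It migrates well below oleic acid in hexane/ether/acetic acid, so a band at the usual fatty acid position would be something else, such as TAG carrying one ricinoleate.

If the thioesterase is confirmed, the fix depends on your aim. To measure reverse activity, add the acyl-CoA counts to the CoA-dependent free fatty acid, subtract the vector control and stay in the linear range. Include any precipitated BSA, which carries most of the acyl-CoA. Aqueous counts alone would make ricinoleate look like a poor substrate when plant LPCATs can remove it faster than oleate.

If you need intact ricinoleoyl-CoA, extra BSA or unlabelled oleoyl-CoA won't rescue it. Recover the free acid and convert it separately, chemically or with acyl-CoA synthetase, piloting that first. Alternatively, try capturing it as TAG with DAG and excess DGAT, or partially purify the LPCAT and retest product stability. Avoid thiol reagents such as NEM or DTNB as thioesterase inhibitors, since they also consume your CoA.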